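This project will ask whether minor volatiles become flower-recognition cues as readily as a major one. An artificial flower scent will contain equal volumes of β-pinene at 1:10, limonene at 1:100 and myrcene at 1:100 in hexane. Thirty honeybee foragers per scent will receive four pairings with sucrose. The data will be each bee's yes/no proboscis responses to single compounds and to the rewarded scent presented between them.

The conventional analysis compares compounds at their training dilutions, but late in a series all three then match the blend, concealing the major compound's advantage. Concentrated stimuli or learning during intervening rewards might account for this levelling.

Our primary outcome will therefore be extension to each unrewarded compound at 1:1000, presented before the 1:100 and 1:10 rounds. Separate foragers will first confirm that each compound can be learnt and discriminated at 1:1000.

We will analyse bees that respond on every blend trial during testing. Each compound will be compared with the blend by McNemar test, using 0.05/3 for the three primary comparisons.

Additional groups will learn limonene-dominant, myrcene-dominant and equal-ratio scents, to distinguish concentration from identity. Equal-ratio training leaves all three compounds similarly below the blend at 1:1000, so a shortfall against the blend will not suffice.

We will conclude that the minor volatiles were learnt less well only if they also trail the major compound in the opening round.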